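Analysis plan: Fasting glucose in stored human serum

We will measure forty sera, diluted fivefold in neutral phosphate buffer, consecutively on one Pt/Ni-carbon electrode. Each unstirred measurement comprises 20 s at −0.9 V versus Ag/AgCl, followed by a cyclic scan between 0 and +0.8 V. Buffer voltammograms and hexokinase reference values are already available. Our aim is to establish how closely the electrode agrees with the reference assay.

The signal arises when platinum generates local hydroxide and NiOOH oxidizes glucose. The resulting gluconate may remain on oxidized nickel, and later readings fall despite the −0.9 V pretreatment.

We will therefore follow every scan with 60 s at −0.2 V before replacing the solution. We will avoid holds at 0 to +0.2 V, which impair reuse. Because support for the exact setting is limited, we will first repeat our highest standard on separate electrodes, using nearby potentials or no hold, and adopt the condition with the steadiest raw currents.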